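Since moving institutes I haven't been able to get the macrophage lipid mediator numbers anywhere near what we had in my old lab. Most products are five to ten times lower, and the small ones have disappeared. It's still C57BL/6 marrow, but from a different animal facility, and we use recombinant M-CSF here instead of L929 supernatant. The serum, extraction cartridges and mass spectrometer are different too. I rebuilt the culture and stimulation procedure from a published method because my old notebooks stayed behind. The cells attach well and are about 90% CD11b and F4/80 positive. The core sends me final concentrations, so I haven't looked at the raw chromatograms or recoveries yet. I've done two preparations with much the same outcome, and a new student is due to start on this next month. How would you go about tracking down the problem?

My best bet is the rebuilt stimulation procedure or the switch to M-CSF, but I'd check the analysis first because that needs no mice. Ask the core for chromatograms, internal standard recoveries, detection limits and the calculation, including volumes and normalisation.

Then work through these in order:

- Compare your method with the old one by asking a former colleague to scan your notebooks. Check the stimulus, priming, dose, timing, cells per mL, calcium and serum during stimulation, and whether you extracted cells plus medium. Check mouse sex too, since female cells can yield more.
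- Split one marrow preparation between M-CSF (about 20 ng/mL) and 20% L929 supernatant, crossed with old and new serum if available. CD11b and F4/80 don't tell you about lipid mediator capacity.
- Send the core medium spiked with known amounts before and after extraction. Low readings in only the first implicate the cartridges, while low readings in both suggest suppression or calibration. Internal standards added before extraction should correct for losses, although small peaks will still vanish.

In the culture comparison, include LPS priming (100 ng/mL, 4 hours) followed by A23187 (2.5 µM, 15 minutes), with and without 10 µM arachidonic acid. Rescue by substrate suggests limited supply or release. Brief ionophore can be a weak trigger in polarised marrow macrophages, so also try sterile-filtered Staphylococcus aureus-conditioned medium (1% v/v, 3 hours, against uninoculated broth), which can give substantially more COX and LOX products. Its advantage varies between labs, so confirm it in your cells before adopting it.

If that doesn't settle it, exchange split samples with your old lab before pursuing the animal facility or substrain. Meanwhile, freeze marrow and pooled supernatant as references for your student.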